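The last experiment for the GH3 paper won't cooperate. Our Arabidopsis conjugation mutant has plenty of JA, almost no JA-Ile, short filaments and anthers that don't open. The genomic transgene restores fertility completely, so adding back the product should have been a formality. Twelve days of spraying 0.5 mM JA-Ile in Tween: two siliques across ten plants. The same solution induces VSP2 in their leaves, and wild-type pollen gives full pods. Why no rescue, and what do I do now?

My bet is that too little JA-Ile reaches the stamens at the right stage. Sprayed JA-Ile can fail even in aos, which methyl jasmonate readily rescues, so your result doesn't count against your model. Your controls show that the solution is active and the pistils work, but JA-Ile is charged and probably penetrates closed buds poorly, and stamens respond only briefly, around stage 12. Finding it or its metabolites in whole flowers wouldn't prove it got there.

I'd try direct delivery, though it may not work either. Remove open flowers and siliques, gently part the sepals of the largest closed buds, and pipette in about 1 µl of fresh 0.5 mM JA-Ile in 0.02% Silwet L-77, buffered to pH 5.5 with 5 mM MES. Repeat daily for three days, covering the plants for a few hours afterwards. Mark the pedicels with thread, since only a few flowers per stem will respond. Score filament length and dehiscence as they open, and seed set a week later. Aim for 20 buds per treatment across at least five plants.

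Treat aos or opr3 identically, because failure in your mutant is inconclusive unless JA-Ile rescues them. Spray a separately housed set daily with 440 µM methyl jasmonate in 0.1% Tween 20 to confirm they can be rescued. It needs conjugating, so expect little from it in your mutant.

The second possibility is too little active isomer. Many preparations are mostly (-)-JA-L-Ile with only a few percent (+)-7-iso-JA-L-Ile, which could be enough for leaves but marginal for stamens. Check the certificate, and include 2 mM JA-Ile, vehicle alone, and 10 and 50 µM coronatine, a stable mimic that needs no conjugation.

If droplets work, it was delivery. If only the higher dose or coronatine works, suspect potency or turnover as well and get material enriched in the active isomer. If JA-Ile rescues aos but not your mutant, start on younger buds before considering another function for the enzyme.

Two stray siliques aren't evidence of rescue, but you may have a hidden partial response, because anthers that shed late or below the stigma give no pods. Look at your sprayed flowers today and dab any pollen onto their own stigmas.

If droplets fail, feed cut inflorescences 10 to 100 µM JA-Ile in 1% sucrose through the stem, and score stamens and pollen germination. Together with your complementation and hormone data, that or coronatine rescue would support the paper well.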